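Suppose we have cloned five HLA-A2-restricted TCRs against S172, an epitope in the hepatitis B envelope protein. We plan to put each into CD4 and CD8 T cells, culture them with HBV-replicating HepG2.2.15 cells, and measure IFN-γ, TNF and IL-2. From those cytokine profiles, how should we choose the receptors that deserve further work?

You will be tempted to cross off the silent ones. But some S172 receptors miss HepG2.2.15 even though it makes envelope, and at least one of those recognizes envelope-transfected HeLa, infected HepaRG and a HepG2 line richer in envelope, all bearing HLA-A2. You could be crossing off antiviral activity.

So give every silent receptor an unrelated target: HLA-A2 HeLa, with and without the envelope gene. Better still, try varying both cell background and antigen level from day one. Whichever of our five responds specifically on any target goes forward.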